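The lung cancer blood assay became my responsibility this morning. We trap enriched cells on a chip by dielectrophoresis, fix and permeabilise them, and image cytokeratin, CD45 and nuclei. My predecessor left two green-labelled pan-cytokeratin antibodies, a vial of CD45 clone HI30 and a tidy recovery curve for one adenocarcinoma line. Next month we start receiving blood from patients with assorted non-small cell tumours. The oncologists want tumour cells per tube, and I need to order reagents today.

That curve may only tell me about bright cells. If a patient's tumour makes little cytokeratin, both conjugates together could overlook around 90% of its cells. They already cover plenty of isoforms. I need more light per bound antibody, which a secondary will supply.

I'll order unlabelled CK3-6H5, AE1 and AE3, plus Alexa Fluor 488 anti-mouse IgG1. HI30 has to go, since it is also IgG1 and would draw the secondary onto leukocytes. The IgG2a clone 5B1 avoids that.

My buffer will be PBS, 1% BSA, 0.05% Tween 20 and Fc block, at room temperature. Primaries get half an hour at 5 µg/mL. The secondary gets 20 minutes at 10 µg/mL, with 5B1-PE at 1:11 and DAPI at 0.5 µg/mL. Three washes follow each step.

I'll choose cutoffs from the faintest line I can find, plain donor cells and a no-primary control, then run replicate spikes of 10, 100 and 1,000. Counting before staining should separate faint cells from lost ones, since the chip pulls small cells less strongly. Even then, I can't assume patient cells will behave like cultures.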